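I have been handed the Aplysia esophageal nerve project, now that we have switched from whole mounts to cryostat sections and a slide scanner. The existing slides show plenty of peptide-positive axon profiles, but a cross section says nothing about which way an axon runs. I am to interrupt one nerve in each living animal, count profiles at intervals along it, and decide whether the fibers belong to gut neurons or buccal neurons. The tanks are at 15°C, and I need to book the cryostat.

An axon cut off from its cell body keeps its peptide staining for days before fading, probably through degeneration. Sectioning will not speed that up. If I scheduled by fast transport and fixed the next morning, I could count the same number of profiles everywhere, and day two would still be unreliable. I will fix at 72 hours and look for missing profiles.

I will keep the anesthetized animal in cooled, aerated seawater and expose the caudal-ventral buccal mass through a 1-1.5 cm incision just above the foot. I will tie one esophageal nerve with 6-0 silk midway between the ganglion and the first branches, hard enough to effectively sever it. Its partner stays untouched. After closing with sutures and cyanoacrylate, I should see feeding return in a day.

Three days after surgery, I will remove the ganglion with both nerves attached and fix it overnight in 4% paraformaldehyde, 0.2% picric acid and 25% sucrose in 0.1 M phosphate buffer. That puts the cryostat booking on day four at the earliest.

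I need sections along both segments and at matching control levels, all stained together and scanned with identical settings. Without the control, I could mistake depletion on one side for enrichment on the other.

Fewer stained profiles on the ganglion side would mean mostly peripheral cell bodies, while fewer on the gut side would mean central ones. The connected segment may look entirely normal. Leftover profiles could be incompletely degenerated or come from the opposite end, and unchanged counts would settle nothing.

Finally, I will backfill toward the suspected source with biocytin and stain for the peptide, using several preparations because small neurons fill poorly. The evidence for three days is thin and qualitative, so any spare animals will go to a later time point.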